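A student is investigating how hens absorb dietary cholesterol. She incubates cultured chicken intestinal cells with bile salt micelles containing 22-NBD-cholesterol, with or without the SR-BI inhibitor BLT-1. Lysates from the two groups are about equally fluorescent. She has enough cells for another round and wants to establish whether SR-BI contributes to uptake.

**Would more wells settle it?**

No. This probe can conceal SR-BI activity. In micelle-fed Caco-2 cells, BLT-1 spares it while more than halving 21-methylpyrenyl-cholesterol uptake.

**What should she run next?**

She should test both probes with vehicle or 10 µM BLT-1, then calculate replicates from a tracer that responds. Findings vary between laboratories, so chicken cells need their own check.

**Can NBD be her passive control?**

Only after she tests carriers, ezetimibe and SR-BI or NPC1L1 knockdown. High-dose ezetimibe (Caco-2) and SR-BI deletion (mouse macrophages) can both lower its uptake.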